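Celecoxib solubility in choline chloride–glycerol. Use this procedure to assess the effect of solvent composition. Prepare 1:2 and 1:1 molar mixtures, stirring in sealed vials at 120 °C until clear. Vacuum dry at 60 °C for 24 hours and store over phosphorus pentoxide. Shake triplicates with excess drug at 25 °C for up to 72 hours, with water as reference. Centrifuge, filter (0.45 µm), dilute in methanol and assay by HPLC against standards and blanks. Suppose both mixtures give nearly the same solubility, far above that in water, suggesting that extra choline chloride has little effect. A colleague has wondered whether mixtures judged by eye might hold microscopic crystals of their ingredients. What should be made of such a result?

At face value, extra choline chloride does little for solubility. That requires it to stay dissolved, however, and clarity at 120 °C does not establish this at 25 °C. Dry glycerol is near its limit for the salt at about 1:2, so the 1:1 mixture should crystallise substantially during drying, storage and shaking. Centrifugation and filtration then remove those crystals with the excess drug, leaving two liquids of similar composition. Examine drug-free mixtures by polarised microscopy, measure chloride in the filtrates, and compare 1:2 with 1:3 and 1:4 instead. The gain over water stands, but the matching solubilities most likely come from testing nearly the same solvent twice.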